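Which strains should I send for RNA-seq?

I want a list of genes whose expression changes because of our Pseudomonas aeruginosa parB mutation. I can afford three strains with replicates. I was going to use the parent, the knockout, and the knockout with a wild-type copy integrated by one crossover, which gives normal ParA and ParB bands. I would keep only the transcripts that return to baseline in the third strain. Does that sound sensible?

Make your third strain a clean revertant. A parB integrant can show normal ParA and ParB bands while remaining defective in both chromosome segregation and motility, so your filter could discard real effects. Select the second crossover with a marker such as sacB, then confirm by PCR and sequencing that the vector, duplication and knockout allele are gone. Recovery in that strain ties a change to the repaired region. The integrant evidence covers only one allele and background, so compare anucleate counts and motility in your own strains before preparing libraries.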